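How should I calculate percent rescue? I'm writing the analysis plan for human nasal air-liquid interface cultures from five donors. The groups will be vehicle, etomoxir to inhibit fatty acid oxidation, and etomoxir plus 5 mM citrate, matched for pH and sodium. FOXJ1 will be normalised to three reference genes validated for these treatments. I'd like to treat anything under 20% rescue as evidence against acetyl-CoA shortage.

Best answer: People will ask about reference genes drifting under metabolic stress, but your validation covers that. The trouble with the threshold is that it presumes 100% is attainable. Whenever the corrective treatment depresses the outcome in its own right, the top of the scale comes down, and complete correction can score close to zero.

Citrate could be such a treatment. Both it and acetate can prevent mouse airway differentiation at 5 mM, pH notwithstanding, with feedback on fatty acid oxidation a possible reason. The evidence is sparse, findings differ among labs, and nasal cells may behave otherwise. If yours share the response, however, your rule would reject a shortage whether or not one exists.

Add a citrate-only group to find out. Using mean log expression, call vehicle V, inhibitor I, supplement S and both B. The fraction rescued is (B − I)/(V − I), but first calculate its approximate ceiling, (S − I)/(V − I). Specify that a ceiling near zero means "uninformative" and triggers a repeat with less citrate. Defer acetyl-CoA assays until you have a dose that spares differentiation, then require a rise before applying your threshold, because human airway basal cells may take up citrate poorly.

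Register a second test as well, in which oxidation is left alone and cytosolic acetyl-CoA production is restricted. Knocking down SLC25A1 or ATP citrate lyase, or adding BMS-303141, can reduce human airway ciliation, whereas other inhibitors may spare it in mouse cultures. Nobody knows why, so make knockdown or BMS-303141, plus a confirmed drop in histone acetylation, your conditions for reporting a null.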